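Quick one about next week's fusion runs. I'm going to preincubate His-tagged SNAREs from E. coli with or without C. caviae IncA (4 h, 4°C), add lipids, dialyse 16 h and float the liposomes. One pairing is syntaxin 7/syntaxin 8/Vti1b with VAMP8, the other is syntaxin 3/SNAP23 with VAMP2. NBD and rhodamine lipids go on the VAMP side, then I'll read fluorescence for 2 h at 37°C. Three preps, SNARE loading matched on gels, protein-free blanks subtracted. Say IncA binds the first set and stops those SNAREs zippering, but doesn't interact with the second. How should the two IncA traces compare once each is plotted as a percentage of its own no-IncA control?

I'll start with whether IncA gets its chance to act. It has four hours with the SNAREs and another sixteen during dialysis. At micromolar protein concentrations, even a slow association rate of roughly 1,000 per molar per second gives binding within tens of minutes. It also meets them before the two liposome populations are mixed, so it isn't racing against zippering, and membrane-anchored IncA should float with them.

Next I wonder whether IncA could run short. A 50 nm liposome has roughly 20,000 lipids, so an assumed protein-to-lipid ratio of 1:300 gives about 70 SNAREs, while fusion needs only a few complexes. Blocking a small fraction will do little, and near-equimolar IncA may still leave residual fusion. That sets the depth of inhibition without changing which pairing is affected. A comparable number of IncA molecules would cover only a small part of the surface, so I don't expect much nonspecific crowding, and matched SNARE loading excludes simple displacement.

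The pairings may fuse at different speeds, but each has its own control. These reactions usually develop over tens of minutes to hours, so two hours should resolve a difference, although initial rates will be more sensitive if a control plateaus. The missing cellular regulators would matter for a claim about infected cells, but they don't alter this prediction about purified proteins.

I therefore expect the syntaxin 7/syntaxin 8/Vti1b with VAMP8 trace to lie clearly below 100% of its control, falling further with more IncA, while syntaxin 3/SNAP23 with VAMP2 stays near 100%. The exact reduction depends on the IncA-to-SNARE ratio. If I scale to each control's final value, the first curve rises more slowly and ends lower, and the second overlays its control. I would read that as direct, selective inhibition of lipid mixing by the endocytic SNAREs.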